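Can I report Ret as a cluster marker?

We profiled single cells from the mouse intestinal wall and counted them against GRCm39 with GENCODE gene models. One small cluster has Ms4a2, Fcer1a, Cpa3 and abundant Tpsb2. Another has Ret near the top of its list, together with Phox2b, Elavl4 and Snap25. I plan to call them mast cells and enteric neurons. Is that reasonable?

Reading symbols at face value is standard, though it misleads when an annotation gives one gene another's name. In a horse reference, tryptase appears to be labelled RET, so mast cells with RET and no tryptase call for checking the encoded protein. Your mast cells already show Tpsb2 under its proper name in a well-curated reference, and Ret sits in enteric neurons, where it is expected. No marker is missing or out of place. Keep both labels and report Ret as it stands, with a dot plot of the supporting markers.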